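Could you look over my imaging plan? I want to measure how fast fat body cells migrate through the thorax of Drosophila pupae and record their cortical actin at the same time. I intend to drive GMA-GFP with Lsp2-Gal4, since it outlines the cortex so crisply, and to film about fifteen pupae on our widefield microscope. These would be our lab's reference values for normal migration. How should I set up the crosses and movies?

Change the reporter before you cross. GMA-GFP can alter the speed of these cells, for unknown reasons, while labelling actin well. Utrophin-GFP can slow them, so it is no safer. LifeAct-GFP can label them with no detectable effect on speed, though a small one remains possible.

1. Drive UAS-LifeAct-GFP and NLS-mCherry with Lsp2-Gal4 at 25°C. Unless your line has already been checked in these cells, also collect siblings carrying only the driver and nuclear marker.
2. From 16 hours after puparium formation, film thoracic nuclei in both groups every 5 minutes for 3 hours.
3. Track automatically, repair or delete faulty tracks, and keep those lasting 1.5–3 hours.
4. Average speeds within each pupa, then calculate a confidence interval for the difference between groups.
5. Score cortical waves by eye, because LifeAct-GFP also gives non-cortical signal.

Adopt the LifeAct-GFP speeds as your reference if the interval excludes a bias large enough to matter. Add pupae if it is too wide, and use the reporter-free speeds if there is a shift.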